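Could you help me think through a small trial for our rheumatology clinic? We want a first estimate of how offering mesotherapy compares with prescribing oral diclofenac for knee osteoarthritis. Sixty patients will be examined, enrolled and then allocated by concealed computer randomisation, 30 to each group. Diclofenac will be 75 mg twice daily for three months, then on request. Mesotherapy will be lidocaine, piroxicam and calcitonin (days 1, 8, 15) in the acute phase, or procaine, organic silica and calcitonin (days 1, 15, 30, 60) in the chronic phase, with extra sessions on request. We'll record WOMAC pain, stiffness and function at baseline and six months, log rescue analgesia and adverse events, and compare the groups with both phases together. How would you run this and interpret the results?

I would run it as a pragmatic pilot and analyse both phases together, as you propose. It will give a fair, though imprecise, estimate of how offering mesotherapy compares with prescribing diclofenac at six months.

You might wonder about pooling, since patients enrolled during a flare tend to start with worse scores and improve more whatever they receive. To create a false treatment difference, though, those patients would have to be concentrated in one group. Phase is established before concealed randomisation, so it cannot steer allocation, and flares will settle in both groups. Any chance imbalance is part of the ordinary sampling error, and adjusting for baseline score absorbs much of it. Matching the injections to phase is simply part of the strategy you are testing.

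Register the trial with six-month WOMAC pain as the primary outcome, and stiffness and function as secondary outcomes. Analyse everyone as randomised, using a regression on treatment group, baseline score and phase. Follow up those who stop treatment, and report rescue analgesia, extra sessions and on-request diclofenac by group. Apply the same eligibility rules to everyone, excluding people with gastrointestinal, renal or cardiovascular contraindications to diclofenac or allergy to the injected drugs, and plan gastroprotection and blood pressure and renal checks.

Report the adjusted difference with its 95% confidence interval, and compare it with a prespecified clinically important difference. With 30 per group, the interval will extend roughly half a standard deviation either side, so a nonsignificant result will not establish equivalence, and adverse event counts will be descriptive. Patients will know their treatment, so the estimate covers the whole experience of each strategy, including the effect of receiving injections. If mesotherapy gives similar or better scores without more rescue analgesia, you would have good grounds for a larger trial.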